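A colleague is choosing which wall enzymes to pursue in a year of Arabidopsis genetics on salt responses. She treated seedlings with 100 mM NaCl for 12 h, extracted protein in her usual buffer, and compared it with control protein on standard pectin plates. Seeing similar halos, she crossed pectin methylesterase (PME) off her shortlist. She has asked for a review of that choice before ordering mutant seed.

PME should stay on the shortlist for now. Salt appears to stimulate enzyme that is already there. Her two extracts lost their original ionic surroundings and worked in identical gels, so similar halos are expected even if PME matters. The decision should rest on these steps.

1. Prepare at least three independent extracts per treatment in 500 mM KCl, so controls receive no NaCl. Equalize buffer volumes, because potassium can also affect PME.

2. Pour gels of 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄ at pH 7.0. The essential pair receives water or 100 mM NaCl. Another receives 100 mM NaNO₃ to test whether chloride is needed. Also test 50 µM epigallocatechin gallate (EGCG) and 5 mM CaCl₂, each with and without NaCl. Both should lower activity.

3. Divide each extract across all gels at 5 µg protein per well, with boiled extract on each to reveal staining artifacts. Incubate overnight at 37°C, stain with ruthenium red, and compare areas within extracts. Add an NaCl dose series to size the effect, since the base gel already holds about 100 mM sodium.

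4. Compare treated and untreated extracts on unsupplemented gels to measure extractable activity.

5. Collect seedlings after 24 h in control medium, salt, or salt plus EGCG or calcium. Boil 2–3 mg alcohol-insoluble residue twice for an hour in 250 µL water, pool the supernatants, and spot 5 µg total sugar on nitrocellulose. Include aliquots de-esterified with Na₂CO₃ at pH 11. Probe with 2F4, backed by LM18 or JIM5. Relying on LM19 and LM20 could hide the change.

She should pursue PME if salt gels give larger halos, extractable activity holds steady, and walls show de-esterification that co-treatment reduces. Activation inside the plant would remain an inference from whole seedlings at one concentration. It would establish neither sodium specificity nor a tissue or isoform, so choosing particular mutants will take further evidence.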